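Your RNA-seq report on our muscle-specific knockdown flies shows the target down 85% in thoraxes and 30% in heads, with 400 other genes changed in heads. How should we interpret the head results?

The likeliest explanation for the 30% drop is knockdown in the head's own muscles, which serve the proboscis, pharynx and antennae. If these supply about a third of the target's head transcripts, an 85% knockdown there would give roughly what you see. The 400 genes are probably a mixture of local muscle responses and systemic effects, so I wouldn't call them brain effects yet.

The next possibility is expression outside muscle. Mef2-Gal4, for example, is also active in some neurons, and hairpins can leak without Gal4. Genetic background or hairpin off-targets could also contribute to the gene list. Thorax contamination is less likely, and flight muscle transcripts such as Act88F and TpnC4 would reveal it.

Start with the existing data. Plot head against thorax fold changes, and check the 400 genes against the Fly Cell Atlas head data. Muscle genes changing in the same direction in both tissues suggest a local response. Fat body, immune and insulin signalling genes suggest a systemic one, perhaps because weak flies eat less. Neuronal or glial genes could reflect either leak or signalling from muscle. Also check that replicates cluster by genotype rather than collection day, and see how many genes survive an adjusted p below 0.05 with a 1.5-fold cutoff.

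The most useful experiment is qPCR on dissected brains, using three or four replicates of about 20, with driver-only and hairpin-only controls matched for age, sex and time of day. Measure the target and five to ten of the strongest hits, and cross the driver to nuclear GFP alongside. An unchanged target in brains supports the head muscle explanation. If it falls in hairpin-only flies too, the hairpin is leaking. If it falls only with the driver, add elav-Gal80 or switch to Mhc-Gal4.

Before claiming muscle-to-brain signalling, confirm the key hits with a second hairpin and check food intake. Until then, describe them as changes in whole heads following muscle knockdown.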